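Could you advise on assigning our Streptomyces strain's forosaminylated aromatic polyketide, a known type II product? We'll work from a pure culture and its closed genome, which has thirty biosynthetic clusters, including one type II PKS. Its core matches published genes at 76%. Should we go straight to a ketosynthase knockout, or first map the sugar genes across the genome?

A contaminant could be the source in a mixed culture, but yours is pure.

You are relying on a middling match between conserved genes, which probably indicates ancestry better than product. When clusters compete, this can favour an impostor, while a lower scorer holding the sugar genes makes the entire compound. Findings on that vary among labs, so check it whenever you have rival candidates.

Misranking needs at least two, however, and your finished genome offers one. Wherever the sugar genes lie, they cannot direct you to another type II backbone source. Go straight to the in-frame ketosynthase deletion, with the usual complementation, and look for loss and return of the compound.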